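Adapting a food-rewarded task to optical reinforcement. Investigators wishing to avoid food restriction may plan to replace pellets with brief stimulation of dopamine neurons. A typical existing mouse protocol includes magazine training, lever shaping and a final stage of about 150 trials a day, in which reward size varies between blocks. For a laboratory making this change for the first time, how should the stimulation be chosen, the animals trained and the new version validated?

A good starting point is ChR2 expressed in the VTA of DAT-Cre mice, stimulated with 473 nm light in 5 ms pulses at 20 Hz for 0.5 to 1 s, at about 10 mW from the fiber tip. Allow three to four weeks for expression. Vary reward size by pulse number, since changing power also changes which neurons are recruited. A red-shifted opsin such as ChrimsonR is preferable if a green sensor will be recorded.

Magazine training can be dropped because there is nothing to collect. Begin with daily sessions of 30 to 60 minutes in which every active lever press immediately delivers a train and a brief cue. Most mice acquire within a few sessions. Slow learners can be rewarded for approaching the lever, but failure after about five sessions warrants checking light output, expression and placement. Then introduce the trial structure, lengthen intertrial intervals gradually toward 5 to 10 s, and build to 150 trials before adding blocks. Waits of a few seconds or high press requirements can collapse responding for light even when they work for food. This varies between laboratories, so check each step, and ease the schedule or try up to 50 Hz if pressing fades.

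Press rates often reach a ceiling when every press pays, so calibrate reward sizes by choice or with a lockout after each train ends, starting near 1 s, which weaker trains may fail to bridge. Ratios of 5 to 10 or a gentle progressive ratio are also worth piloting. Five versus 20 pulses is a reasonable first pair. The smaller should sustain responding alone at the final trial spacing, while the larger should be reliably preferred. Keep trial duration equal for both.

Validation should show that responding favors the active lever, falls in extinction, recovers when light returns and fails to develop in fluorophore-only controls. Most importantly, choices or latencies should track block changes, ideally compared with the laboratory's existing pellet data. Shield the fiber connection so that the flash cannot signal reward size, measure power daily and confirm placements histologically.

Stimulation lacks consumption and normal satiety, and it directly drives the dopamine signal. Where natural reward processing is the question, sweetened milk in freely fed mice is the better alternative, although it usually supports fewer trials.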